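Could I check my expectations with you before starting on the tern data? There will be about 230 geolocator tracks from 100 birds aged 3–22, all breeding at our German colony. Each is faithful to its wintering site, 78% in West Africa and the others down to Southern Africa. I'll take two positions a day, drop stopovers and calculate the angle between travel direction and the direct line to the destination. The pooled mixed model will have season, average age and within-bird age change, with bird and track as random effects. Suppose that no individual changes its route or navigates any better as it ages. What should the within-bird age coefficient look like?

The measured angle responds to the real shape of the route, to real heading errors and to geolocation error relative to the length of each step. Even a perfect navigator would therefore show a substantial mean deviation. The within-bird coefficient, however, responds only to something that changes systematically across the same bird's successive years.

Wintering site is the obvious candidate for a false age effect. Birds bound for Southern Africa follow a different geometry from those stopping in West Africa, and if the groups differ in age or survival, deviation could correlate with age without any learning. Each bird keeps its site and route, though, so this contribution is constant within a bird. Provided that age change is calculated as age minus that bird's mean age, the difference goes into the average-age term and the bird random effect. Even a large difference between destinations would leave the within-bird slope essentially unbiased.

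Measurement noise could also drift with age. Latitude is poorly determined near the equinoxes, and longer steps give cleaner bearings, so changes in timing or speed could alter the angle on an unchanged route. This would require a consistent shift across many birds. Most repeat tracks will cover only a few adult years, over which timing probably shifts by days within migrations lasting weeks, and an earlier schedule moves some journeys towards an equinox and others away. Any bias is likely to be comparable to or smaller than the sampling error, although it would deserve checking before a small slope was interpreted as learning.

The within-bird age coefficient should therefore be close to zero, with a confidence interval that includes zero. With only about 2.3 tracks per bird, a rough uncertainty of several tenths of a degree to one degree per year would be unsurprising. The average-age coefficient may still differ from zero because of which birds winter where or survive, and adding wintering region would help to interpret that term.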